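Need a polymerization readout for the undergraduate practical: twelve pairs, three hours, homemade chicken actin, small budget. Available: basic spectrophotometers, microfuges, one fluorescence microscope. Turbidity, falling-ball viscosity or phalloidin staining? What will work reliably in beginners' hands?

Use falling-ball viscosity. It's cheap, the effect is obvious and all twelve pairs can work at once. Plain actin filaments scatter too weakly for basic spectrophotometers, and phalloidin staining creates a microscope queue.

1. Give each pair about 1 mL of 1 mg/mL G-actin on ice. Preparing 20 mg leaves enough for repeats.
2. Supply 100 µL glass capillaries, sealing clay and steel balls, typically 0.64 mm for a 1.3 mm bore. Let students practise with water and glycerol.
3. Have them test 0, 0.1, 0.25, 0.5 and about 0.9 mg/mL actin with 50 mM KCl and 2 mM MgCl2, plus the highest concentration without salt.
4. Fill the capillaries immediately after adding salt, avoiding bubbles, then seal and leave for 30 minutes at room temperature.
5. Hold each at a fixed angle, around 45 degrees, and time the ball over 5 cm. Use each tube once, because the ball disrupts the network, and record anything over two minutes as gelled.

Rehearse with the same batch a few days before, since contaminants in homemade actin strongly affect viscosity, and adjust the concentrations or angle to suit. Phone video helps with fast controls.

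If the budget allows, set up one fluorescent phalloidin slide as a demonstration during the incubation.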